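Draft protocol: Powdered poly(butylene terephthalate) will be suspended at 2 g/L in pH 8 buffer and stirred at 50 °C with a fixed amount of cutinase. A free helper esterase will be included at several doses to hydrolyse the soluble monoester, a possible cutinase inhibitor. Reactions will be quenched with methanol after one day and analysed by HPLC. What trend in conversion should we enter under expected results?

Comments: The helper is present from the first minute, but its target appears only gradually. In such arrangements, any hindrance to the main catalyst gets a head start on the benefit. With this slowly digested polyester, monoester may still be sparse at quenching, so a falling dose curve could be mistaken for proof that the helper is useless.

In dilute PET digests, the corresponding helper, MHET hydrolase, can reduce 24-hour conversion even at low doses while making the product purer. A middle dose comes out best only near 48 hours. The mechanism is uncertain and laboratories report mixed outcomes, so for your polymer enter an early decline as a possibility, with any crossover time unknown. Test it as follows.

1. Prepare helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1.
2. Sample at 12, 24, 36 and 48 hours, extending while the curves converge.
3. Sum all aromatic products and compare with the helper-free reaction each time.
4. Include inactive helper, which should also slow digestion if the interference is physical.
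5. Choose the dose at your intended harvest time.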